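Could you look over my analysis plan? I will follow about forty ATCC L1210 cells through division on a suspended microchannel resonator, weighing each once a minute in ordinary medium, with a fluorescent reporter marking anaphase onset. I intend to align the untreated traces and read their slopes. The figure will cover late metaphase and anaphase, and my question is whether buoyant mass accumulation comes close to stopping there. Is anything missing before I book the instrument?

Buoyant mass registers any material a cell gains that is denser than the surrounding medium, so a slope alone cannot tell you what was added. That becomes a problem when someone reads the prophase rise in ATCC L1210 cells as protein synthesis, because mitotic swelling contributes to that rise. Such a claim calls for weighing with swelling inhibited and measuring translation alongside.

Your figure covers late metaphase and anaphase. Accumulation nearly stops at those stages, and it does so even when swelling is blocked with EIPA. Untreated traces therefore answer your question, and an inhibitor arm would not change the conclusion.

Let the cells enter mitosis on their own, since mitotic arrest itself suppresses mass accumulation. Set time zero at anaphase onset for each cell. Fit slopes over windows short enough to keep the faster growth of early mitosis out of the interval you care about, and show each cell's late G2 rate for scale. Book the instrument as planned and report the slowdown directly from the untreated traces.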